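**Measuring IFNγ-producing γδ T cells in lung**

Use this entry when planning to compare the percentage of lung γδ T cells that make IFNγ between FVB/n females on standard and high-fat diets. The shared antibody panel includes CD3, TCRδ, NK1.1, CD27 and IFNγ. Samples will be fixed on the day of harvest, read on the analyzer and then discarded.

NK1.1 misleads as a stand-in for IFNγ in live FVB/n sorts, since it favors IL-17-biased cells. These samples are fixed, so ordinary intracellular staining answers the question directly.

1. Stimulate for three hours with PMA and ionomycin to induce cytokine, including brefeldin A to retain it.
2. Stain for viability and surface markers, then fix and permeabilize so the IFNγ antibody can enter.
3. Set the threshold with unstimulated and fluorescence-minus-one controls to exclude background.
4. Report IFNγ⁺ cells as a percentage of all viable CD3⁺ TCRδ⁺ cells.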